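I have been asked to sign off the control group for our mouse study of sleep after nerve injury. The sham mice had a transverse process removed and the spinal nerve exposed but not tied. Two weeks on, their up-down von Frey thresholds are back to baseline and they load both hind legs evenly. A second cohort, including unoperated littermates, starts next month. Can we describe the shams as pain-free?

A quick yes would mistake a normal threshold for a normal response to painful force. Up-down testing records only withdrawal near threshold, and sham rats can pass it while overreacting to stronger filaments. That evidence is thin and labs disagree, so I must check it in our mice.

I will pilot a mouse-appropriate series extending well above threshold, then test both hind paws in every group before surgery and on day 14. Each ascending filament gets five applications, at least five seconds apart. I will score 0 for nothing, 1 for slight contraction, 2 for withdrawal, 3 for moving away and 4 for licking or biting.

Threshold is the interpolated force where the mean reaches 1.2. For both sessions, I will integrate max(mean score − 1.2, 0) over force, from the paw's preoperative threshold to the strongest filament. Hyperalgesia is the increase in area, floored at zero, though I will inspect signed changes too.

I will call the operated paws recovered only if the sham-minus-littermate confidence interval excludes an excess beyond littermate retest variability. Even then, spontaneous pain remains unmeasured.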